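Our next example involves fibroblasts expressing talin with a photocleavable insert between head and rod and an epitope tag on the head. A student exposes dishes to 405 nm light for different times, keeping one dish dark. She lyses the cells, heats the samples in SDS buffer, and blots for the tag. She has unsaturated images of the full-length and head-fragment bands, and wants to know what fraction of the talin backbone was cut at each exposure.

Recall when an insert such as PhoCl causes trouble. If you need a loaded protein to let go promptly in a living cell, you cannot assume that illumination and tension will separate it. That job calls for the AsLOV2-Zdk2 pair.

Here, however, the samples are denatured, and the question concerns only the backbone. Heat and SDS unfold the insert, so cut chains run separately whether or not they had come apart in the cell. The ordinary reading of the blot is right.

Subtract the local background from each band. In each lane, divide the head-fragment signal by the sum of the head-fragment and full-length signals. Each species carries one tag, so no correction for chain length is needed, although you should check transfer efficiency as you would with any very large protein. Use the dark lane to account for any fragment present without illumination, and plot the fraction against exposure time.

She can report that curve as the fraction of talin cleaved, and she has no reason to change her construct.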